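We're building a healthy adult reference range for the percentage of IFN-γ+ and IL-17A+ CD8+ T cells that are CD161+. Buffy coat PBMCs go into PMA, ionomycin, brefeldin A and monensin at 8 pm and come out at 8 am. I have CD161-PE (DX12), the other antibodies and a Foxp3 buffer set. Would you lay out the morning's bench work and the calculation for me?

Save the DX12 until the cells are permeabilized, and add it alongside your cytokine antibodies. A night in PMA/ionomycin sharply reduces CD161 at the membrane, seemingly through internalization. Staining intact cells would set your reference range too low, whereas DX12 can find some of the missing signal after fixation.

Start the morning with viability dye, followed by CD3 and CD8. Use your Foxp3 set to fix and permeabilize, and apply Fc block. Incubate with DX12, anti-IFN-γ and anti-IL-17A for 30 minutes at 4°C, using permeabilization buffer for both the stain and two subsequent washes. Carry each donor's unstimulated cells and your fluorescence-minus-one controls through the same process, and inspect a CD161-negative population for nonspecific binding.

Within the CD8+ gate, calculate 100 × CD161+ cytokine-positive cells ÷ all cells positive for that cytokine. State that the range includes intracellular as well as surface CD161.

Full recovery has not been demonstrated. Before committing, compare early and late CD161 staining in several donors, checking that late staining brings stimulated frequencies closer to their unstimulated counterparts.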